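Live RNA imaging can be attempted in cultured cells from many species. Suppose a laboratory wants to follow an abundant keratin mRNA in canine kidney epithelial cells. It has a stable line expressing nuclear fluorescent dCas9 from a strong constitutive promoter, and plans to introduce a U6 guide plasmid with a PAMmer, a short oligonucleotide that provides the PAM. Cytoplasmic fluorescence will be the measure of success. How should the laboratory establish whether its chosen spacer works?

A spacer should be judged at more than one guide dose. The obvious test, a single U6 cassette plus PAMmer, can produce no evident cytoplasmic labeling even when the spacer is usable and the RNA plentiful. This is known for ACTB and GAPDH in human U2OS cells expressing CMV-dCas9-EGFP, where additional cassettes move more dCas9 out of the nucleus. Too little loaded dCas9 is a plausible but unconfirmed explanation. Canine cells, with their own dCas9 level and delivery efficiency, may have a different requirement, so the first pilot should test for the problem.

The key construct carries three or six tandem copies of the complete guide cassette on one plasmid, along with an mCherry marker. Building the repeats is the main cost, and the best number is not established. Prepare a single-cassette plasmid as well, and non-targeting plasmids with the same numbers of copies. These controls matter because abundant guide might shift dCas9 without directing it to the transcript.

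Choose cells with low dCas9 expression where possible, since unloaded fluorescent protein contributes only background. An inducible line lowers guide-free cytoplasmic background, but it must be made and titrated separately, and may still need multiple cassettes.

As starting conditions, transfect 500 ng total plasmid per well of a 24-well plate, with PAMmer in every condition. After 24 hours, outline the nucleus and cytoplasm of mCherry-positive cells. Record absolute cytoplasmic intensity and its ratio to nuclear intensity under identical imaging settings.

Compare each construct with its own control. Equal increases indicate nonspecific redistribution. If there is no increase anywhere, investigate delivery, PAMmer, spacer and dCas9 level. Where the targeting construct exceeds its control, verify the labeling with smFISH against the keratin transcript.

Retain one cassette if its labeling is adequate, above control and verified. Otherwise, increase cassette number before designing another spacer.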